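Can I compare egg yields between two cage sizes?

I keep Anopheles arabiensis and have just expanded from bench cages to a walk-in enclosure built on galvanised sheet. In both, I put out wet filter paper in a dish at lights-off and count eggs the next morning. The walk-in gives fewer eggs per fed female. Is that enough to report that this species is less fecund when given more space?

A dish count measures only the eggs laid in the dish, so it reflects fecundity only if few land elsewhere. In big, dark cages with shiny floors, the related Anopheles gambiae often lays on the metal, probably mistaking it for water.

The remedy in that species is to put the dish beside the resting shelter before dusk and shine a faint, cool lamp on it until morning. Leave the room cycle unchanged, keep the beam off the metal and make sure the timer cannot cut the lamp's power. This comes from narrow practical experience, so you need to validate it for arabiensis.

Clean and mark some floor patches, then alternate lit and unlit nights across comparable collections. Each morning, scale the patch counts up to the whole floor and calculate dish eggs ÷ (dish eggs + floor eggs). If lighting helps, keep the lowest setting that makes this fraction high. Compare dish plus floor eggs per fed female before concluding anything about space.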